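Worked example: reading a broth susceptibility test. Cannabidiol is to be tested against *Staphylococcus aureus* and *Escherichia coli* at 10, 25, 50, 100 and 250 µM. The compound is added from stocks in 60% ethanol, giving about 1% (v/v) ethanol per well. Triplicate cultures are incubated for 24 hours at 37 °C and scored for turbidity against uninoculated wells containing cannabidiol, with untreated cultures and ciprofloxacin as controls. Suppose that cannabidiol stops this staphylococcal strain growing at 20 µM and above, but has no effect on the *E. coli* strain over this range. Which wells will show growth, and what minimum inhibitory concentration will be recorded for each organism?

I start by placing the threshold on the dilution series. Inhibition begins at 20 µM, which falls between the 10 and 25 µM wells, and a recorded minimum inhibitory concentration can only be a concentration that was tested.

Could the ethanol stop growth by itself? The untreated cultures would not reveal that, but these organisms generally need several percent ethanol before growth is prevented. At about 1%, I expect at most slight slowing, with obvious turbidity by 24 hours. A solvent-only well would be a sensible addition, though growth at 10 µM, with the same ethanol content, would already show that the solvent is not sufficient.

I also wonder about precipitation, because cannabidiol dissolves poorly in water and could cloud the upper wells. To mislead me, that haze would have to pass for bacterial growth. The uninoculated cannabidiol wells show me that background, and a full overnight culture should be much denser. Limited solubility does mean that I treat the highest concentrations as nominal.

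I therefore expect *S. aureus* to grow in all three wells at 10 µM and in none at 25, 50, 100 or 250 µM, giving a recorded minimum inhibitory concentration of 25 µM, about 7.9 µg/mL. *E. coli* will grow at every concentration, so I record its value as greater than 250 µM, or above about 79 µg/mL. Untreated cultures will grow, while uninoculated wells and, assuming susceptible strains, the ciprofloxacin controls will show no growth.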